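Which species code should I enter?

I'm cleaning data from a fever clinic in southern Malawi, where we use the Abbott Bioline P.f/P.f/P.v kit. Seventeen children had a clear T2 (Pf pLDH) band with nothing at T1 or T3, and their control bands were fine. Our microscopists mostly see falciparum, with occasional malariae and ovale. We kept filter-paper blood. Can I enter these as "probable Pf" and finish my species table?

Best answer: Those occasional malariae and ovale cases matter, because T2 by itself seems to be how they usually show up on this kit, despite the band's name. Falciparum normally lights T1 too, so it could well be a minority of your seventeen.

Even "probable Pf" claims too much. Give them their own row, "malaria positive, species unresolved", which counts towards total malaria only. Send the filter papers for four-species PCR, and recall any child with ovale to consider relapse prevention. Not every lab finds this cross-reaction, so see whether your PCR bears it out.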